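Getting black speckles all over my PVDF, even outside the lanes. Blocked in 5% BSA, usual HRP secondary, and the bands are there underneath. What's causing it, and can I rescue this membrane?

Your best bet is aggregated HRP secondary, with undissolved BSA a close second. Both leave particles that stick anywhere on the membrane. Since your bands are there, it's probably rescuable.

- Secondary aggregates are especially likely with an old vial. Spin the stock at about 12,000 g for 10 minutes at 4°C and pipette from the top.
- BSA clumps or microbial growth can trap antibody. Make fresh blocker, dissolve it fully and pass it through a 0.22 µm filter. Replace any reused primary dilution too.
- Dirty trays or gel fragments can also leave spots, so clean the trays and rinse membranes after transfer.

For this membrane, wash four times for 10 minutes in plenty of fresh TBS with 0.1% Tween 20, then reimage with fresh ECL. If the spots persist, strip for about 15 minutes, check with ECL that they've gone, then reblock and reprobe with fresh solutions. Save your current image first, because stripping costs some protein.

To identify the culprit, block two wetted scraps of blank PVDF in filtered BSA, incubate with spun or unspun secondary, and develop. Spots only with unspun antibody implicate the secondary, while two clean scraps point toward your old blocker or primary.

If speckles still overlap bands you need to quantify, rerun the gel.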